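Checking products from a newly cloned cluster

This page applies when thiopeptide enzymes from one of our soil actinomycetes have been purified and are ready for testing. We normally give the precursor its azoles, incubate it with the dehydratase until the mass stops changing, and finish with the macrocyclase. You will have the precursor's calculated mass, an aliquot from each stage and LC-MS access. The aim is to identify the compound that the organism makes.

1. Predict one water loss for every serine left after azole formation, and consider threonines. With the macrocyclase withheld, even normally spared sites have time to react, so the largest peak may be unnatural. Lactazole made this way loses five waters instead of four before cyclization.
2. Measure the linear aliquot, because it reveals the dehydration count directly. Allow −20.026 Da per azole and −18.011 Da per dehydration.
3. Subtract the leader amide and another 18.011 Da to obtain the neutral macrocycle mass, since cyclization releases both.
4. Extract that mass and at least one water either side, using 0.1 m/z windows. A single trace hides neighbors, which lie 9.005 apart at 2+.
5. Repeat with dehydratase and macrocyclase added together after the azoles, and with everything added initially. For lactazole, these give mainly +18 Da and native product, respectively. Your cluster needs its own comparison because some pathways naturally install azoles first.
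6. Map dehydrations by MS/MS and match retention and fragmentation to authentic material, because mass alone cannot establish identity.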